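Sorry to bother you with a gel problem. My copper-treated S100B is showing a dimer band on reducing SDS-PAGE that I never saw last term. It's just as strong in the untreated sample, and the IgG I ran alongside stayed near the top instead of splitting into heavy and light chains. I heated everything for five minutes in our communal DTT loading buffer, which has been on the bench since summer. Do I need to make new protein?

No, your protein is very probably fine, and it's the loading buffer that needs replacing. DTT oxidizes in solution at room temperature, and your IgG staying intact shows that the gel was effectively nonreducing. S100B has two cysteines per subunit and can form disulfide-linked dimers in air, which working DTT would have hidden last term.

One gel should settle it:

1. Make 1 M DTT from powder and add it to fresh sample buffer for a final concentration of 50 to 100 mM in the sample. Fresh 5% 2-mercaptoethanol also works.
2. Add about 5 mM EDTA to both S100B samples before the loading buffer, since copper catalyzes thiol oxidation. Heat at 95 °C for five minutes.
3. Run treated S100B, untreated S100B and IgG in both the old and fresh buffers. Leave an empty lane between the sets, because reductant diffuses sideways. A 15% or gradient gel is suitable.

With fresh buffer, the IgG should split into bands near 50 and 25 kDa, and the S100B dimer near 21 kDa should collapse to about 10 kDa. If so, carry on with this prep.

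If the IgG splits but the dimer persists, try a longer reduction with 6 to 8 M urea at 37 °C. Only if it survives that would I check for a nonreducible crosslink by intact mass and try another aliquot or a new prep.

The equally strong band in the untreated lane suggests that some disulfide was already in your stock or formed during heating. If your experiment depends on reduced cysteines, treat the stock with 5 to 10 mM DTT for an hour and desalt thoroughly just before adding copper, since DTT binds and reduces it. To see whether copper itself causes dimers, block free thiols with about 20 mM N-ethylmaleimide before running a nonreducing gel.

Freeze your DTT in single-use aliquots at −20 °C, and warn whoever else uses that communal tube.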